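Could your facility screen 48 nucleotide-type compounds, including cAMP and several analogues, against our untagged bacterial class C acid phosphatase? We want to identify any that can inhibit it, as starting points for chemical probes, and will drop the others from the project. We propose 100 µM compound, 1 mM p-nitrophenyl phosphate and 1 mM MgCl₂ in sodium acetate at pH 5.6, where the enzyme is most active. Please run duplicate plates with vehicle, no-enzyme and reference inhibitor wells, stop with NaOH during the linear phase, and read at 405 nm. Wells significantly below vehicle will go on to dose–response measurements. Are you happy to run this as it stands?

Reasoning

The readout itself is sound. Nucleotides absorb little at 405 nm, alkali stops the reaction and develops the nitrophenolate colour, and the no-enzyme wells cover spontaneous hydrolysis. Magnesium is in tenfold excess over compound, so chelation should be minor, and the untagged protein avoids tag artefacts.

Class C acid phosphatases also hydrolyse nucleoside monophosphates, so some compounds may lower the signal as competing substrates. Those would survive into follow-up, where they can be recognised. False negatives matter more, because those compounds will be discarded permanently.

One source is competition from 1 mM substrate, which could hide a modest inhibitor if that concentration is well above the Km. Another is the single pH. The best pH for turnover need not be the best for inhibition, since the protonation of active-site groups and ligands affects binding, and the slowest catalytic step can change with pH. These enzymes also work through a phosphorylated intermediate and can transfer its phosphate to nucleoside hydroxyl groups. A compound that speeds breakdown of that intermediate could increase nitrophenol release, masking its own inhibitory binding. A nucleotide-type ligand might therefore look inactive, or even activating, at pH 5.6 and still inhibit nearer neutrality. This cannot be predicted for any particular cAMP analogue, but it is a credible risk when the aim is to find any compound that can inhibit.

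The screen should run with two changes. The same 48 compounds should also be tested at about pH 7 to 7.5, with separate controls and enzyme adjusted to give a linear signal, and substrate should be set near its Km at each pH. Compounds that move the signal significantly in either direction should proceed to dose–response measurements, and only those inactive under both conditions should be dropped.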